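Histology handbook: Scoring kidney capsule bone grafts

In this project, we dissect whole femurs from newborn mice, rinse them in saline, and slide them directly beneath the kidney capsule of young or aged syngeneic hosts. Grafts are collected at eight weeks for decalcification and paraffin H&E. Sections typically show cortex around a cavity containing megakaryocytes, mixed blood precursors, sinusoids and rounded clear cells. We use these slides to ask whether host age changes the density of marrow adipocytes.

1. Score the clear cells as adipocytes by ordinary morphology. Perilipin and lipid confirmation become necessary when a graft contains Matrigel, whose remnants can pass for fat. Our femurs are transferred from saline, so there is no gel to mistake and H&E is sufficient.
2. Code the slides before viewing them, because knowing the host's age can sway borderline calls.
3. Select three well-separated levels through the same anatomical region, since fat is unevenly distributed along a bone and adjacent sections repeat the same cells.
4. Outline the marrow, leaving out bone and kidney. Its megakaryocytes, precursors and sinusoids already distinguish it from an inflammatory collection.
5. Count smooth, round or oval profiles with thin borders. Skip ragged gaps and spaces with an endothelial lining or red cells, because these are tears and vessels.
6. Divide the count by the outlined area in square millimeters, so that larger grafts do not automatically score higher.
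7. Average within each recipient before comparing ages, because the host is the independent experimental unit.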